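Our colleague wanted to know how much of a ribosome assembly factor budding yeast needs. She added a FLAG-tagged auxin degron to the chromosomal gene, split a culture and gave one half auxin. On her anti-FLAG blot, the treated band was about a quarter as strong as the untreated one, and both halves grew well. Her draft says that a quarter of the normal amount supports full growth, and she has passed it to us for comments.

The blot shows that the degron responds, but the word "normal" is unsupported. Editing a gene can change its expression before any auxin is added. If her strain started fourfold high, the treated cells would hold a full wild-type amount. Anti-FLAG cannot reveal this, because the parent has no FLAG.

She should grow the untagged parent and independent tagged isolates, each with and without auxin, in at least three biological replicates. After harvesting at matched density, she should blot with an antibody against the factor itself and normalise to loading.

She then needs three ratios, with uncertainty. The baseline B is untreated tagged over untreated parent, the remaining fraction r is treated tagged over untreated tagged, and the share of normal is W = B × r. Auxin should leave the parent unaffected, and both antibodies should agree on r. Growth must also be compared across all four conditions.

If B is near one, her reading stands. If W is near one, she needs stronger depletion. For now, she can claim only a reduction relative to the untreated tagged strain.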